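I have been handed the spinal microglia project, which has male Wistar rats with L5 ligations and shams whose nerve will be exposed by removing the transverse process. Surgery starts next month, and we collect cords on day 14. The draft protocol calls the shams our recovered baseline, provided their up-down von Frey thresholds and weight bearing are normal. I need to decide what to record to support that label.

My first instinct is to accept those two checks. But up-down testing only asks whether the paw withdraws near threshold. Two weeks after this surgery, shams can pass both checks and still overreact to painful forces on the operated side.

So I need response intensity well above threshold, and age-matched naive rats for comparison. I will test both hind paws before surgery and on day 14, using ascending filaments from 0.008 to 100 g, five times each, at least five seconds apart. I will score 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting.

For each session, I will integrate max(mean score − 1.2, 0) from the force that scored 1.2 preoperatively to the strongest filament. Endpoint minus preoperative area, floored at zero, gives hyperalgesia, though I will inspect signed changes too.

I can write "recovered" only if the sham-naive confidence interval excludes a meaningful excess, judged from naive retest variability. Evidence is thin and labs disagree, so I must check our own rats.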